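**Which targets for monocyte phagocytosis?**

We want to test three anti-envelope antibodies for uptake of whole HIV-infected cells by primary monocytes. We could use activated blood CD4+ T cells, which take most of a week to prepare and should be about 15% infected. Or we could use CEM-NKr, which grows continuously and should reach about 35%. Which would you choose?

**Best answer**

Your options differ in bulk as well as infection rate, and the effector has to get all the way around its target. Offering more targets achieves little if none can be taken in.

CEM cells are larger than monocytes, whereas primary T cells are smaller. That is probably why the line can give background readings even at your expected infection level, which would make all three antibodies look useless.

Choose the primary cells, as 15% is within the workable range of 10–40%. Coat 30,000 per well with 0.05–1 µg/mL antibody for 30 minutes, add 90,000 labeled monocytes for three hours, and subtract the irrelevant isotype signal. Experience with the line is mixed, so check it alongside the primary cells with an active antibody before believing any negative it gives.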